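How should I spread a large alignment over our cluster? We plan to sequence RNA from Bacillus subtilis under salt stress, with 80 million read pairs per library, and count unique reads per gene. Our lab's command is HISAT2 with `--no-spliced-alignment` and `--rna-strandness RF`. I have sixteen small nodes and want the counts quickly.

**Best answer:** Before dividing any input, ask whether the program carries knowledge from one record to the next. If so, separate workers learn different things, and their merged output can differ from that of one run.

Default HISAT2 does remember splice sites. On human RNA, chunking makes some multimapped reads look unique, raising unique counts by 1–2%, probably because each chunk misses junctions that would expose other placements. But that requires junctions to be learned, and your command turns spliced alignment off.

So scatter the work in the ordinary way. Cut each library into sixteen chunks, keeping mates together, run your command on each node, then merge, sort and count.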